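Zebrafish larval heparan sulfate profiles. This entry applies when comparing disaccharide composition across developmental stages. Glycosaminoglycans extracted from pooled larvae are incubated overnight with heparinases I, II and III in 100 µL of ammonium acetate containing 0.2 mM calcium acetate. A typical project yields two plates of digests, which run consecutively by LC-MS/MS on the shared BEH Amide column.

The buffer's calcium will survive ultrafiltration and reach the column, where such digests reportedly erode separation quickly.

1. Once the enzymes have finished using the calcium, add 5.3 µL of 50 mM EDTA (2.5 mM final) to protect the column. Include calibrators and blanks.
2. Heat sealed at 95 °C for 10 minutes. This only stops the enzymes.
3. Centrifuge, then filter through 30 kDa regenerated cellulose, because polyethersulfone and polypropylene plates can leach polymers.
4. Monitor isomer resolution in pooled extract, because the evidence is thin and larvae need separate validation.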